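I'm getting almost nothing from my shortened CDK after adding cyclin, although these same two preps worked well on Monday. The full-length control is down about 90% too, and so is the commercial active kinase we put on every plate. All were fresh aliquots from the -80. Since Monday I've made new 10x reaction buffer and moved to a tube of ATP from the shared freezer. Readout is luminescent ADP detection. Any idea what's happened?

The new buffer or the ATP is almost certainly responsible, since even the commercial kinase has dropped. Your CDK preps are probably fine.

1. The buffer is my first suspect, particularly missing or insufficient magnesium. Excess EDTA, the wrong pH or a dilution error would do the same. Remake it, checking against Monday's recipe. A typical 1x is 40 mM Tris at pH 7.5, 10 to 20 mM magnesium chloride and 0.1 mg/ml BSA, with fresh DTT.

2. The ATP may be more dilute than you think, mislabelled or degraded. Look at your existing no-enzyme wells, because hydrolysed ATP raises the background, whereas too little ATP leaves everything low. Replace it with the kit's ultrapure ATP.

To separate them, run the commercial kinase with old and new buffer, each with trusted and shared ATP, and include no-enzyme blanks for all four. If Monday's buffer is gone, use the kinase supplier's.

On the same plate, add a known ADP standard in each buffer. A weak signal only in the new buffer means it also impairs detection, which needs magnesium too. If both are weak, use fresh detection reagents and check the reader settings.

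Once the control recovers, retest your CDKs and freeze your own single-use ATP aliquots.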